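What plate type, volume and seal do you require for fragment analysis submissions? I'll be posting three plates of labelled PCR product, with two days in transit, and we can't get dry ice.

The usual format is a 96-well PCR plate with 10 to 20 µL per well, sealed with strip caps or heat-sealed foil. I can't confirm the receiving facility's exact requirements here, so check its submission form, particularly whether plates must fit the sequencer directly.

You won't need dry ice, as labelled PCR products are stable for two days at ambient temperature. Send them without formamide or size standard, and add a cool pack in hot weather.

Leakage is the main risk, so avoid relying on thin adhesive film. Spin the plates down, wrap them in foil against light, and bag each separately with padding in a rigid box. Post early in the week, include a plate map listing dyes and expected sizes, and keep an aliquot of everything.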